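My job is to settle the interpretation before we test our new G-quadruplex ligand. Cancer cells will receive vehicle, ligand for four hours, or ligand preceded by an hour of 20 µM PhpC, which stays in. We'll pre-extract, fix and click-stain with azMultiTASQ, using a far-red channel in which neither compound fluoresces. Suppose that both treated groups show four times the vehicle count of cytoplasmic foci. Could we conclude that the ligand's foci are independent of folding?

Glowing drug aggregates would be a reviewer's first thought, but neither compound emits in our channel.

The weak spot is inferring "nothing changed" from equal endpoints in differently treated cells. Equality can also arise when an added agent contributes about as much signal as it takes away, and the endpoints alone can't separate those explanations.

Let me set vehicle to one. If PhpC alone also gives one, the ligand quadruples the count on either background. If PhpC alone gives four, the ligand adds nothing on top, and we'd be calling complete suppression a failure. The second case is realistic: with this preparation, PhpC can push cytoplasmic counts to about 4.5 times vehicle, and nuclear counts to about 1.5 times. Why it does so is unknown, and those figures are too uncertain to borrow as a correction.

So we couldn't draw that conclusion. Destabilization means a diminished ligand-induced rise over PhpC alone, and I need that five-hour condition in every repeat. I'll divide the ligand's fold rise on the PhpC background by its fold rise on vehicle, and test whether the log of that quotient falls below zero across repeats. I'll also require a smaller absolute gain, with foci still resolvable. A merely nonsignificant gap between the combination and PhpC alone won't count as suppression.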